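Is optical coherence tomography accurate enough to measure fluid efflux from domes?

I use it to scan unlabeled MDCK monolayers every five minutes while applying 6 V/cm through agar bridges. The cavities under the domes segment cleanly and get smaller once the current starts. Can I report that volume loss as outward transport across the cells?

Even perfect volumes can mislead here. The field makes the surrounding monolayer migrate, probably opening dome rims, so domes can drain despite inward transport.

Titrate the PI3K inhibitor LY294002 until migration stops, at around 25 µM, since excess reverses it. Pretreat for an hour without silicone stencils and maintain the dose. Add phase-contrast imaging to track cells around each dome, and keep only domes below a speed cutoff set from shams, blind to volume. Compare these with drug-treated shams, expecting inflation. Report direction only, as the drug could also affect transport.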